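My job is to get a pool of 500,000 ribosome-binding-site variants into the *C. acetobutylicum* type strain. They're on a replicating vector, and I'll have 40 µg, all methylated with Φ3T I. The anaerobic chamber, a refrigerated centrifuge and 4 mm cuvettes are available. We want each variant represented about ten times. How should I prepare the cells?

Most people would fret about the host cutting up the DNA, but this pool is already protected. What stands out is that a fixed supply of DNA has to produce a huge number of transformants, and I haven't decided how far to grow the recipients. It's tempting to let a culture thicken for the sake of a big pellet. Yet older cells can be much harder to transform, possibly because they let less DNA in, though the mechanism is untested.

I need five million transformants. The classic harvest near OD600 1 may give about 2,000 per microgram, or 80,000 from my entire stock. Most variants would be lost, with no DNA left for another try.

So I'll harvest at OD600 0.2–0.25 and get my cell numbers from roughly fivefold more culture. For each batch, 10 mL of a vigorously growing overnight goes into 310 mL of 2×YTG. I'll spin at 5,000 × g for ten minutes at 4°C, wash twice in ice-cold anaerobic sucrose-phosphate buffer, resuspend in 1.6 mL and add DMSO to 10%. Each 590 µL gets 10 µg at 2.0 kV, then four hours of recovery.

Millions per microgram are possible, but not every lab sees the improvement. I'll try the preparation with an expendable methylated plasmid first, and commit the pool only if it comfortably exceeds 125,000 per microgram, since division during recovery can inflate the count.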